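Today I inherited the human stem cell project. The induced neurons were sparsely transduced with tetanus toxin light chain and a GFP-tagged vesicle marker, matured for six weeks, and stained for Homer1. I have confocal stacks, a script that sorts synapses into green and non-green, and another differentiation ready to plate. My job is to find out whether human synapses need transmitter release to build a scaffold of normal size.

The script assumes that a non-green terminal releases transmitter. I cannot assume that, because a trace of the protease can cleave VAMP2 while its reporter stays invisible. Moving the threshold will not help. If half my controls were silent, I would lose about half the effect.

What I need most is a reporter-only arm. I will transduce sister coverslips on the same day, equally sparsely, with either the toxin virus or its matched reporter-only version. Then I will compare Homer1 opposite green terminals in each, using GFP-free receiving cells. Coverslips will be my units, blocked by differentiation.

Hidden silencing is only described qualitatively in one culture system, so I should measure it in ours. On spare coverslips, I will pick bassoon puncta before viewing an intact-VAMP2 stain. The contaminated fraction is about (q − b)/(s − b), where q, s and b are the VAMP2-negative shares of non-green neighbors, green toxin terminals and toxin-free terminals.

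I will also verify the block with evoked FM uptake and compare network activity, since separate dishes cannot alone establish a local effect.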